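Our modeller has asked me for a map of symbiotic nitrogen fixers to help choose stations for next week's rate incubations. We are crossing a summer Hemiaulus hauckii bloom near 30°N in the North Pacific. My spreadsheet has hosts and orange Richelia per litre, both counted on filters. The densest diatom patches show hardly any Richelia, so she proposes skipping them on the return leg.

I can't drop those patches yet. Richelia in H. hauckii can fluoresce only red and vanish on filters, so they might hold the most symbionts. I need live tow material from each. I'll count cells on glass, crush them gently, and look for trichomes with terminal heterocysts through optics that pass red, accepting either colour. Mean heterocysts per scored host, empty ones included, multiplied by my bottle counts of hosts per litre will give the values to map. That map can guide the incubations, which must still establish the rates.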